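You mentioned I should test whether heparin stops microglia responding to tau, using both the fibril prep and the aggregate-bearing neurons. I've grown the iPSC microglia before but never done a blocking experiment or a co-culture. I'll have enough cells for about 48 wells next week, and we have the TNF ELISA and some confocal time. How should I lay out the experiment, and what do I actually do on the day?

I'd run six conditions, each with and without heparin, in triplicate: medium, fibrils, LPS, control neurons, aggregate-bearing neurons (all with microglia), and aggregate-bearing neurons alone. That takes 30 microglial wells, leaving 18 for imaging fibrils and both co-cultures with and without heparin.

Use inner wells of 96-well plates, filling the edges with PBS. Have the neurons established beforehand, and use one medium throughout.

On the day:

- Harvest microglia, allowing about 20,000 per well. Preincubate half with preservative-free heparin at 20 µg/mL for 30 minutes and half with vehicle.
- Add them to neurons or coated empty wells, maintaining that heparin concentration in a final 150 µL.
- After two hours, add sonicated fibrils (start around 0.5 µM monomer equivalent) or LPS (10 ng/mL) to their wells.
- At 24 hours, collect, spin and freeze supernatants for TNF. Fix imaging wells in 4% paraformaldehyde for 15 minutes, then stain for IBA1, tau and MAP2 and take z-stacks.

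A convincing block lowers tau-induced TNF while sparing the LPS response and cell counts. Check the fibrils for endotoxin beforehand, since it can mimic a tau response. Heparin may also release surface-bound tau from neurons, so save the neuron-only medium for tau measurement if co-culture TNF rises. If TNF barely responds, use tau uptake as your readout, then repeat with independent differentiations.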